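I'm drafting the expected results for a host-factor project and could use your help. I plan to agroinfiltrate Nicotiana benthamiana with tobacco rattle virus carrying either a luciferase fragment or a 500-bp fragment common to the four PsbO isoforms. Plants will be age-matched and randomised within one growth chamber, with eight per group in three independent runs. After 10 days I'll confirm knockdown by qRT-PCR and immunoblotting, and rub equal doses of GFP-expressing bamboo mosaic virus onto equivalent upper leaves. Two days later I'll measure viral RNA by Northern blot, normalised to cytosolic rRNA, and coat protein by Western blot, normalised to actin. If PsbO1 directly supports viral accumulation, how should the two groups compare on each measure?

The PsbO-silenced plants should have less viral RNA relative to rRNA and less coat protein relative to actin than the luciferase controls. Your knockdown checks should show reduced PsbO transcript and protein. Expect a partial fall in virus, because silencing is incomplete and existing PsbO takes time to turn over. Its size cannot be predicted from the design.

At two days, the inoculated leaves mainly report early replication and local spread. Losing a supporting factor should therefore weaken the genomic and subgenomic RNA bands, and coat protein should follow because it is translated from a subgenomic RNA. Both groups carry tobacco rattle virus and share the same growth conditions, while cytosolic rRNA and actin avoid the problem of normalising to a chloroplast product that might itself decline.

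Could poorer chloroplast function also lower accumulation? It could, since PsbO stabilises the oxygen-evolving complex and this virus replicates in association with chloroplasts. That effect would push in the same direction, so your prediction stands, but it limits what you can infer in reverse. A decrease would show that normal PsbO levels favour accumulation, without establishing a direct role or singling out PsbO1 from the four isoforms.

For the draft, predict reductions in both measures and describe them as consistent with your hypothesis. To go on and claim a direct role, you would need to show that comparable photosynthetic impairment from silencing another photosystem II gene does not reproduce the effect.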